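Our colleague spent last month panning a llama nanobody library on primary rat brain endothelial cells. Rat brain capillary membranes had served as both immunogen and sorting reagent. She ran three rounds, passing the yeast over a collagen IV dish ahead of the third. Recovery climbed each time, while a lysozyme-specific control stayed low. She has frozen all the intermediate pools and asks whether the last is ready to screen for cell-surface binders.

These counts do not yet establish surface binding. Capillary membranes can bring extracellular matrix with them, and cultured endothelium lays down more. A pool consisting mostly of matrix binders would produce the same climb over the lysozyme control. The collagen dish came late and offered only one matrix component, so it probably let most such clones through.

She should measure binding to matrix from her own endothelial cells. If it is at background, she can screen. Otherwise, she should thaw the pool saved before panning and subtract on that matrix in the first round and all later ones.

The plates take about a week. Cultures at 90% confluence receive 500 kDa dextran sulfate for 4–6 days, at a dose they tolerate (5% has been used, as has much less). Brief, enzyme-free treatment with 0.5% Triton X-100 and 20 mM ammonium hydroxide removes the cells. She should rinse well and verify that the matrix survived.

Working at 4°C in PBS with 1% BSA, she should block matrix and ordinary confluent monolayers for 30 minutes. Induced yeast go onto the matrix at 0.85 × 10⁶ per cm², over enough area for tenfold coverage. After two hours of gentle rocking, the unbound fraction and two washes go immediately onto live cells. Two more hours of rocking and three washes follow. She then scrapes into SD-CAA, plates dilutions and expands the remainder. Yeast scraped from the matrix are plated for counts and never carried forward.

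The figure to report is (cell output/cell input) ÷ (matrix output/matrix input). Below one, matrix binding dominates. She can stop when it is well above one and cell recovery clearly exceeds the control's.

This approach has little direct validation and has not been compared with collagen depletion, so clones still need checking on both substrates. Soluble versions should then bind live cells as well as sections, where basement membrane staining can mimic success.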